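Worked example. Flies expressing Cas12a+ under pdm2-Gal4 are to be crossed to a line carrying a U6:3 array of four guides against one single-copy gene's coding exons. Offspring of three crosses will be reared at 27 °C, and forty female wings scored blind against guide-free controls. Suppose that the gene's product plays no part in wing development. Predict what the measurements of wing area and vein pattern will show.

The pdm2-Gal4 driver will express Cas12a+ in the developing wing pouch, where the nuclease will process the array and cut the gene. It is active at 27 °C, so much of the wing should become mutant. Since the product is dispensable there, any phenotype would have to come from the cutting itself, which guide-free controls do not experience.

One concern is that four cuts might overwhelm repair and kill enough cells to shrink or notch the wing. A single-copy gene offers eight sites in a diploid cell, or sixteen after replication. These are clustered at one locus, need not break simultaneously, and disappear as mutations destroy the targets. Repair will mostly leave small indels or deletions between sites. This is a modest, temporary burden compared with cutting a highly repeated sequence. Wing discs can also replace a substantial fraction of their cells through compensatory proliferation, so death would have to be extensive or sustained to alter the adult wing. That is unlikely here.

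A second possibility is that larger deletions or loss of heterozygosity affect neighbouring genes that do matter. Such events can occur, but shifting the results across forty wings would require them to be frequent and to expose a relevant mutation or dosage-sensitive gene. Nothing given suggests this, and occasional unfit cells tend to be replaced by their neighbours.

The wings should therefore be essentially indistinguishable from guide-free controls reared at the same temperature. Area distributions should overlap closely in all three crosses, with normal longitudinal veins, both crossveins and intact margins, and at most sporadic minor irregularities.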